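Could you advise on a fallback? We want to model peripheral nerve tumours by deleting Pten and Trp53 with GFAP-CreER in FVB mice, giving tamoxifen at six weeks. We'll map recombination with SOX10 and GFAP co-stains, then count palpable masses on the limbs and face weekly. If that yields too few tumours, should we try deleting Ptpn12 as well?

Your count assigns each mass to a lineage on the strength of one promoter. A promoter's reputation comes from a limited set of tissues and genotypes, and a new mutation can bring a minor expressing population to the fore. In zebrafish, a pacemaker reporter also marks the heart's outer covering, and in one double mutant those cells accumulate and imitate pacemaker tissue that is actually missing.

Your minor population could be the lining of skin vessels. Neither co-stain identifies it, and labelled cells there are easily taken for Schwann cells. Extra masses could then look like an improved nerve model while being vascular.

This is a known property of one GFAP-CreER line: sparse endothelial recombination gives no vascular skin lesions with Pten/Trp53 loss, but angiosarcomas in almost all animals once Ptpn12 goes too.

Make your next experiment a reporter survey with CD31, using your tamoxifen schedule and uninduced controls. Include skin from the head, extremities and perianal region, even if it looks unlabelled. Locate CD31-positive vessels and search them for rare reporter-positive cells, using confocal stacks and nuclear ERG to distinguish endothelium from neighbouring glia. If you proceed, examine masses by histology, CD31 and PROX1 before counting them as nerve tumours.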